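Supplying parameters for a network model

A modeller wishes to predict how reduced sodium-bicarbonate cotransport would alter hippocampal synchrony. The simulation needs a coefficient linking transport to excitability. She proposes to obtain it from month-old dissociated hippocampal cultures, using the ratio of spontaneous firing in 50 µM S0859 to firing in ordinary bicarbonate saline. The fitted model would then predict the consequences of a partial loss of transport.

The telling detail is 50 µM S0859 on mature hippocampal cultures with inhibition intact. This treatment blocks postsynaptic GABA-A responses within minutes. The coefficient would therefore absorb the effects of lost inhibition, and every prediction would mislabel them as transport.

Data at another dose qualify only if responses to a GABA-A agonist, recorded before and during exposure, hold steady and an independent manipulation agrees. Leave the proposed ratio out of the model, and seek the link to excitability by comparing transporter-deficient cultures, such as NBCe1 knockouts, with wild-type littermate cultures.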